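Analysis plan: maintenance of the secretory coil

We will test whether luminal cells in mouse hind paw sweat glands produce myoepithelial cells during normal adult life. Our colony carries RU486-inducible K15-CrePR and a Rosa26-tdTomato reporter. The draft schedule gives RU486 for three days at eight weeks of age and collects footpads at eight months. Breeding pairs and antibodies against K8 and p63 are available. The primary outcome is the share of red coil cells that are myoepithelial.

We will move induction to postnatal days 5 through 9 (P5–P9), giving a piloted pup dose daily, and let the mice reach eight months without further RU486. K15 appears luminal-selective while glands form, but adult induction marks both layers, even with a two-day pulse. Directly marked myoepithelial cells persist for months, so the draft schedule could falsely suggest bipotency.

Baseline paws will be collected at P22, stained for K8 and p63, and imaged as confocal stacks. Each mouse's off-target fraction is labeled myoepithelial cells divided by all labeled coil cells. We will proceed if this is near zero and luminal labeling clearly exceeds vehicle levels. Otherwise, we will lower the pup dose or validate another driver.

At eight months, we will score coil, duct and epidermis separately in induced littermates and separately housed, age-matched vehicle litters. A fate change will be considered only if myoepithelial labeling exceeds what baseline contamination and leak could explain.

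Because results differ among laboratories, an adult-induced tdTomato pilot will check the age effect in our colony.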